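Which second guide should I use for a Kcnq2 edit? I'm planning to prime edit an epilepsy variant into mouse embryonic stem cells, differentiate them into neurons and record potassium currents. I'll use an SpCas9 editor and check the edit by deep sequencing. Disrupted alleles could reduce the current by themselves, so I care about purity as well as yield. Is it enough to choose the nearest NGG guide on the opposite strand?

Distance alone won't tell you. Unless that guide is specific to your edit, it will also nick unedited alleles, which risks the indels you want to avoid.

Paste the edited sequence into your search and allow both NGG and NAG PAMs. You're looking for opposite-strand spacers that cover and match the changed bases, known as PE3b guides. People skip NAG because SpCas9 uses it weakly, but an NAG PE3b guide does give a modest, very clean gain over no second nick at one or more mouse cell line sites. That is with a plasmid editor and silent changes beside the main edit, and it isn't established for a lone substitution or for other loci.

Using your stem cells and planned delivery, run three replicates each of the NAG guide, the best NGG guide and a non-targeting guide. Keep editor, pegRNA and total guide equal, and sequence untreated cells too. Rule out anything with too many indels, then make your neurons from the best-edited condition remaining, even if it has no second nick.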